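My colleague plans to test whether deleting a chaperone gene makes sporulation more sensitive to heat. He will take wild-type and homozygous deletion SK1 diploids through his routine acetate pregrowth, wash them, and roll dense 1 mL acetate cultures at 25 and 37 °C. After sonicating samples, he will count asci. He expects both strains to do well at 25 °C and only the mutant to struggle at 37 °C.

An ascus count reflects the strain, the temperature and the procedure together, and a mutant's defect is visible only when the wild type succeeds under the same treatment. Here the wild type is likely to fail too. SK1 at 37 °C can be expected to sporulate at under ten percent in agitated liquid, whereas roughly three quarters or more of its cells do so on plates. He would be comparing two numbers near zero.

The gap probably comes from culture format, but pregrowth, washing, density, sonication or variation between runs could contribute. I therefore recommend replacing the procedure from start to finish.

He needs twelve plates, three for each strain at each temperature, containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Each trio takes one 5 mL YPD overnight grown at 30 °C. He should pellet that culture for two minutes at 2000 rpm, take it up in 450 µL of sterile water and spread 150 µL per plate. The plates then spend ten days at 25 or 37 °C. No more than three days later, he should suspend a quarter of each lawn in 1 mL of water and make two counts of at least 200 cells, dividing asci by asci plus unsporulated cells.

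Four-spored asci deserve their own column, since a mutant making mostly one-spored or two-spored asci could look normal by efficiency alone. Heat also reduces spore survival in some strains, so he should dissect about 24 tetrads per condition, recognizing that this says nothing about incomplete asci.

The 25 °C samples must move along with the hot ones, or any temperature effect will be mixed up with a change of method. My recommendation is to run all four conditions on plates and assess the deletion against the wild type there.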